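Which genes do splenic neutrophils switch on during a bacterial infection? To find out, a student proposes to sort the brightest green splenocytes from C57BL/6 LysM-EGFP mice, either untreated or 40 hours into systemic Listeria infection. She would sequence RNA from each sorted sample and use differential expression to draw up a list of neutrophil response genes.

Begin with what a library measures. If monocytes supply a fraction f of its RNA, a gene's apparent expression is (1 − f)N + fM, where N and M are its levels in neutrophils and monocytes.

In untreated spleens, a bright gate keeps f small because monocytes have only intermediate EGFP. In established listeriosis, they rival neutrophils in brightness and enter the same gate. The resulting error, f(M − N), therefore falls mainly on the infected samples. A monocyte transcript can look induced without changing in any cell, and extra replicates will repeat the mistake. Such libraries can only be called myelomonocytic.

Keeping f small requires a criterion independent of the reporter. Stain for viability, CD11b, Ly6C and Ly6G, using 1A8 because RB6-8C5 also binds monocytes. Gate live CD11b-positive singlets, collect the Ly6G-positive, Ly6C-intermediate cells, and rerun an aliquot to assess purity. Sorting on green would be acceptable only if these markers showed separate EGFP peaks in both conditions.

The student should sort both groups with the antibody gate.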